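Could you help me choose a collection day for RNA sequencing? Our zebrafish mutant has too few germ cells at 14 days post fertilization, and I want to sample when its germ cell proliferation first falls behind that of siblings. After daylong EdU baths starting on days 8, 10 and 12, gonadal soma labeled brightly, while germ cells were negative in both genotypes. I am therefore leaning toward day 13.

Remeasure before choosing. EdU baths can miss multiplying germ cells even when soma labels. Labs differ on this, so check whether your wild-type germ cell counts rise.

Stain stage-matched larvae on days 8, 10 and 12 for Vasa and phospho-histone H3 (pHH3), which requires no uptake. Amplify pHH3 with tyramide and count nucleus-wide signal, including prophase. Roughly half of wild-type germ cells may score on day 10. Per gonad, calculate 100 × positive germ cells / all germ cells. Sequence when this relative index first separates the genotypes.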